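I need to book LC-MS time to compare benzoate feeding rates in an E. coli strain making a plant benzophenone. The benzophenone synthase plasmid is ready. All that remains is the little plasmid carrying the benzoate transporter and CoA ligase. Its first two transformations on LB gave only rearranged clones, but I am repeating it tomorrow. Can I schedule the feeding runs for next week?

Hold the booking until you have rebuilt that plasmid with the synthase on it too. Even uninduced, the transporter and ligase may turn trace acids from LB into dead-end thioesters, starving correct clones of CoA. Another repeat would probably fail again. A consumer that frees CoA, however slowly, may keep up with this small flux, making the bigger construct easier to recover. The mechanism is unconfirmed and the evidence qualitative, so see whether the redesign yields intact clones. Book once you have confirmed both uptake and activation.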